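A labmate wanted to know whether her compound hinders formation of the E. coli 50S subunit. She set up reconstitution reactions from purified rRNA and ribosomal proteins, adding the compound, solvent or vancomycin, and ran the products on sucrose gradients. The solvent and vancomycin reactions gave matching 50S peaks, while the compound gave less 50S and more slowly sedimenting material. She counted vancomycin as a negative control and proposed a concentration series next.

Vancomycin can complicate a gradient when living cells spend about a doubling in it at 15°C, after which a ~40S particle may appear, possibly through lysis. Her reactions were built from purified components, so there is no wall to weaken and no cell to lyse. Vancomycin is a reasonable negative control here, and its agreement with solvent can be taken at face value. Her reading that the compound reduces 50S formation in this system is sound. She should proceed with the concentration series and plot 50S yield relative to solvent.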